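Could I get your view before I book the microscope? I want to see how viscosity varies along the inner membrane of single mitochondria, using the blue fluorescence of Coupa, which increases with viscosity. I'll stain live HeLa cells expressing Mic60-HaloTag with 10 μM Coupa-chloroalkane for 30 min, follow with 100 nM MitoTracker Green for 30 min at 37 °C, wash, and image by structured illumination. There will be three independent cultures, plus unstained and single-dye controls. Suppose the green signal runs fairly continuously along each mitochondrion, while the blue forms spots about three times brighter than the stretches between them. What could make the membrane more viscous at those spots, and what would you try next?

At first sight, the spots suggest tightly packed patches of protein and lipid that restrict the rotor. But the chloroalkane attaches Coupa to Mic60-HaloTag, and Mic60 clusters at crista junctions. More dye would sit there, so threefold brighter spots could easily appear with uniform viscosity. MitoTracker isn't tethered to Mic60, so its smooth signal can't correct for that.

I'd next label with an ordinary, viscosity-insensitive HaloTag dye, expecting the same spots. For viscosity, I'd try lifetime imaging with an untethered inner-membrane rotor, since HaloTag itself can restrict rotation. Your spots would most likely map Mic60, and they wouldn't establish that the membrane is more viscous there.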